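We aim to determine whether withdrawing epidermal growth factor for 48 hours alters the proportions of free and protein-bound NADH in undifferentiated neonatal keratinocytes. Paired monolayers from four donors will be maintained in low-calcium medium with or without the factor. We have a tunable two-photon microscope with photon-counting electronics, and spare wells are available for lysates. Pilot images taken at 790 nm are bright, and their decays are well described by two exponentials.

Acquisition will move to 720–750 nm, with detection at 450–470 nm. Even undifferentiated keratinocytes contain abundant keratin, whose fluorescence intrudes sharply from about 780 nm. Its lifetime, near 1.5 ns, lets it hide within the bound NADH term despite good pilot fits, and its overlap with mitochondria makes masking unreliable.

To fix the wavelength, we will scan 725–810 nm on NADH, keratin, their mixture, our cells, and fibroblasts. A climb toward 1.5 ns in our cells that fibroblasts lack will suggest keratin, and we will work below its onset.

Decays will be fitted with two exponentials convolved with the instrument response. The primary outcome will be the distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a denotes amplitude and τ lifetime, compared within donors. We will label a₁/a₂ an apparent ratio, since residual keratin should lower it.

Immunoblots will test whether withdrawal changes keratin abundance. If feasible, we will compare keratin 5 silencing with a non-targeting control. Silencing may itself disturb metabolism, so it will serve only to flag interference.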